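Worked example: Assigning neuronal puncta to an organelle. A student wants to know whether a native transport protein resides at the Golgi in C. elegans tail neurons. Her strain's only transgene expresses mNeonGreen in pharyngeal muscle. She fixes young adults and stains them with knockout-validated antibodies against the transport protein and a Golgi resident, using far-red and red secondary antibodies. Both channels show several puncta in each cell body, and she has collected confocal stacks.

The first question in any localisation experiment is what produces the signal. When neuronal puncta come from an mNeonGreen fusion, the tag may have aggregated independently of its partner. Because this can occur even at single copy, such experiments call for a tag-only control and a second fusion with monomeric EYFP.

In this example, mNeonGreen is confined to the pharynx and is attached to neither protein. The tail neurons contain no fluorescent protein, and their puncta are detected with validated antibodies. Standard colocalisation analysis is therefore appropriate, and no new strain is needed.

The student should check bleed-through with singly stained samples and align the channels using multicolour beads. She should then subtract background from unsaturated stacks, outline each cell body and segment the Golgi with a fixed rule. The overlap is the transport protein's intensity inside the Golgi mask divided by its intensity in the whole cell body. Repeating this with the mask displaced within the cytoplasm estimates chance overlap. A consistent excess across animals supports Golgi localisation, within the resolution of light microscopy.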